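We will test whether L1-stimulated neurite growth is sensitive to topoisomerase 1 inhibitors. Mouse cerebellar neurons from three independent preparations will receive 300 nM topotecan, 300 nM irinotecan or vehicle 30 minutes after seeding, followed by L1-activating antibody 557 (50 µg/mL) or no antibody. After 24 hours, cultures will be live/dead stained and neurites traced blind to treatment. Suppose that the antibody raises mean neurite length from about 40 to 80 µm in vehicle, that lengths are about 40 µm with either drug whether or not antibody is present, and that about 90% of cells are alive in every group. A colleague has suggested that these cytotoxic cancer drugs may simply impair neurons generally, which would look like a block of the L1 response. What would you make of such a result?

General impairment is a reasonable concern, because topoisomerase 1 poisons can disrupt transcription and kill even nondividing neurons. To explain this result, however, it would have to remove 40 µm of stimulated growth while leaving both basal growth and survival untouched. A general halving of growth would give about 20 µm without antibody and 40 µm with it. Instead, unstimulated neurons reach their usual 40 µm, which represents real outgrowth because treatment began just after seeding. With 90% alive in every group, selective loss of responsive cells is also unlikely, provided attached cell numbers are comparable. A subtler ceiling on rapid growth remains possible, but it would have to fall almost exactly at the basal length for both drugs.

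The accompanying materials offer little alternative explanation. Solvent is matched by the vehicle, and any preservative in the antibody is also present in the cultures that double their neurite length. Staining comes after growth and is common to all groups. Direct inactivation of the antibody is improbable, since 50 µg/mL is roughly 330 nM IgG and neither drug has an evident reason to bind it tightly.

The drugs' identity matters more for the mechanism. Irinotecan is a weak inhibitor until esterases convert it to SN-38, so its target engagement at 300 nM is less assured than topotecan's, and both share a camptothecin scaffold. This limits how independently they implicate the enzyme, without altering the observed block.

The result would therefore show that both drugs abolish the roughly twofold L1-stimulated increase in neurite length while sparing basal outgrowth and 24-hour survival. The colleague's general toxicity explanation does not fit these data. Involvement of topoisomerase 1 is the reasonable interpretation. Knockdown or a second growth stimulus would be needed only for the further claims that the enzyme itself is required or that the effect is unique to L1.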